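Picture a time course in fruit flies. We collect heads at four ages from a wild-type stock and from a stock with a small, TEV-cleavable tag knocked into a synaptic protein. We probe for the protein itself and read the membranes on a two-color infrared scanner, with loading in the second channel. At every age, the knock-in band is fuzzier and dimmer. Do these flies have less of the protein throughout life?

Cut the tag off before you compare. Even a small tag can smear a band and make normal levels look low, and your scanner will faithfully record that error at every age.

Split each lysate from both stocks, incubate with and without TEV, and check that cleavage is complete. Run everything together, probing the retained portion. At each age, divide the mean normalized knock-in signal by the wild-type mean, using the cleaved lanes. If the gap closes, it came from detection. If it persists, the flies probably do have less protein.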